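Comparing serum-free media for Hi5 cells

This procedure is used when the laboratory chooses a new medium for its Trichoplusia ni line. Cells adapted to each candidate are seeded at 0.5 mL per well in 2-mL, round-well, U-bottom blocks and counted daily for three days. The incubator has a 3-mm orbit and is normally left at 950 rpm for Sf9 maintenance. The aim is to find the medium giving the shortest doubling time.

1. Raise the speed to 1,200 rpm before loading. Hi5 are larger than healthy Sf9 and can settle and grow poorly at the maintenance setting, making a good medium look bad.
2. Inspect the well bottoms as soon as shaking stops, and count the upper liquid before and after resuspension. Sediment or an increased count reveals settling. This check matters because the recommended speed comes from only one laboratory.
3. Compare doubling times once cells stay suspended, viability holds and seals remain dry, so that differences reflect the media.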